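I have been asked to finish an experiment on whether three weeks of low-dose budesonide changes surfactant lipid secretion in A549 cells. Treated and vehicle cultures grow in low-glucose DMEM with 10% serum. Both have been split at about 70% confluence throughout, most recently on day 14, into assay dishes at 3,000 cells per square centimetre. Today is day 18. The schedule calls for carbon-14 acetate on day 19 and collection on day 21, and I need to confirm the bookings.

Is day 21 too late? It would be if these cells had spent all three weeks in one dish. Unpassaged A549 monolayers lose secretory output and most phosphatidylglycerol synthesis, probably through crowding, and many cells die while the culture appears to mature.

These cultures, however, were always split before confluence. Three weeks is the length of the drug exposure. Counting from the last seeding, the label goes in on day 5 and collection falls on day 7, which suits this density and medium. I will keep the bookings.

On day 19, I will replace the medium with serum-free DMEM containing 0.5 µCi/mL carbon-14 acetate, maintaining budesonide or vehicle. On day 21, I will collect the medium, extract and count its lipids, and measure protein in the cell layer. Secretion for each dish will be lipid counts per millilitre multiplied by medium volume, over cell protein. The spare unlabelled dishes will provide the routine cell counts and viability stain. Then I can compare treated with vehicle as planned.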